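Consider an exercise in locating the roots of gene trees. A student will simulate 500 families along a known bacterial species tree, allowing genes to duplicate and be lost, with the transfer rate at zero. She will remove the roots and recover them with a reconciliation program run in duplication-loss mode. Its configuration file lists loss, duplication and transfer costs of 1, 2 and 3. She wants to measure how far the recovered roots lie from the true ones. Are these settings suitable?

A cost matters only if the event it prices can appear in a solution. When reconciliation is allowed to invoke transfers, their price affects which root wins. In simulated prokaryotic families analyzed that way, costs of 1/2/5 give more accurate roots than 1/2/3, and heavy transfer pushes roots toward the tips, which is a reason to use minimal ancestor deviation rooting instead.

In this exercise, the families contain no transfers and the program cannot propose any. The general score is

losses + 2 × duplications + transfer cost × transfers.

The last term is zero for every history under every candidate root. Replacing 3 with 5 would leave all the scores, their ranking and any ties exactly as they were. The duplication-loss model also includes every kind of event that generated the data.

The student should therefore leave the file alone. She should score each possible root by losses plus twice the duplications, keep the cheapest, note any ties, and count the nodes separating each recovered root from the true one.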